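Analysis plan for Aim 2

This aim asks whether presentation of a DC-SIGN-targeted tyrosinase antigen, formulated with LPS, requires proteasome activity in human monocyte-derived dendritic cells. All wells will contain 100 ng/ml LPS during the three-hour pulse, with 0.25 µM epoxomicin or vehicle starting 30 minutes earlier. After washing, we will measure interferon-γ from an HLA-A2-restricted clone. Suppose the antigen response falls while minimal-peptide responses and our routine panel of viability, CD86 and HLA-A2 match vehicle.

We will compare epoxomicin with vehicle within each donor. An additional activation arm is needed when a conclusion extends to another state, because DC-SIGN-targeted antigen can be sensitive to proteasome inhibitors with LPS and insensitive without it. This aim concerns only the LPS formulation, which is the condition being tested, so no LPS-free arm is required. The routine panel also excludes the hidden MHC-I loss that chloroquine can cause in these cells. With viability and peptide recognition preserved, we will interpret the reduction as a processing effect and report proteasome-dependent presentation for this formulation.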